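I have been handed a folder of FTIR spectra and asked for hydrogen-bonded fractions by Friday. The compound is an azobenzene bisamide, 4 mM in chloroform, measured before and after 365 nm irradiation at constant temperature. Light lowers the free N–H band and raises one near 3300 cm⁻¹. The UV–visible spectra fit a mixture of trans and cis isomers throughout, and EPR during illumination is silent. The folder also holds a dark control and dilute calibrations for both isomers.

I should use the ordinary free N–H calculation and give both fractions as estimates. For each spectrum, that means α = 1 − A/(cℓε), with A the integrated free band, c the total concentration and ℓ the path length. The dilute calibrations supply ε, the integrated absorptivity per mole of dissociated molecules. If the isomers differ, I will weight it by their proportions.

Is there any reason to distrust this after irradiation in chloroform? There would be if the light oxidised the compound, as it does triarylamine amides. Then a small population of radical cations can disturb the spectra of many more neutral molecules, and the missing free N–H only puts a ceiling on bonding. But this sample gives no EPR signal under the lamp, and two neutral isomers account for its electronic spectrum. It is switching without being oxidised, so I have no reason to attach that ceiling.

I will integrate with consistent baselines, tabulate the values before and after exposure with their calibration uncertainty, and report the change relative to the dark control.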